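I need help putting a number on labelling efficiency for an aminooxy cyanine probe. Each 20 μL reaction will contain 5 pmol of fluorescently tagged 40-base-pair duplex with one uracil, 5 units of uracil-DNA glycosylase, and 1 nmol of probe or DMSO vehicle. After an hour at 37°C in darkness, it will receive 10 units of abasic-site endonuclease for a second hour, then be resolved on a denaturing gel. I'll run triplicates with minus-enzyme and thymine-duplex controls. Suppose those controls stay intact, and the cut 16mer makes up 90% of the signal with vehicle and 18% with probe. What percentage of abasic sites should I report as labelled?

I'm reading this as a protection assay: the glycosylase creates an abasic site, the probe forms an oxime with its aldehyde, and the adduct resists the endonuclease. The vehicle lane shows that 90% of the DNA can become cleavable, so I shouldn't credit the remaining 10% to labelling. The probe protects 72 of those 90 percentage points.

Could the probe instead be inhibiting an enzyme? It is present at 50 μM, and the intact controls wouldn't reveal that. But with conventional unit definitions, both enzymes are in large excess over 5 pmol of substrate for an hour's incubation. I would need nearly complete inhibition to bring cleavage down to 18%, whereas oxime formation with a 200-fold excess of probe is the expected chemistry. I have no particular reason to favour inhibition, and cyanine signal on the full-length band would confirm attachment directly.

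I also wonder whether the endonuclease cuts some labelled sites. Oxime adducts are strongly resistant, so I expect any such leakage to be small and to make the estimate slightly conservative. Nor should the second hour add much protection, because excess endonuclease will quickly cut the sites still unlabelled.

Taking the band fractions from the DNA tag's own channel, I get (90 − 18)/90 = 0.80. I would report about 80% of abasic sites labelled under these conditions, measured as protection from endonuclease cleavage and normalized to vehicle.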